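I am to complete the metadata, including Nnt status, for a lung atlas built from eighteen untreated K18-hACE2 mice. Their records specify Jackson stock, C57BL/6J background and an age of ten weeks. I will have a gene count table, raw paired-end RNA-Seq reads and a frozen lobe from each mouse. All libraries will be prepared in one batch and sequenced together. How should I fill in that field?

Batch effects are what everyone asks about, but a single preparation and run leaves little room for them.

What bothers me is that I could fill a genotype column just by copying a label. For a line that started as a cross, that amounts to betting that breeding has purged one parent's allele, whether or not anybody looked.

K18-hACE2 started as C57BL/6J × SJL/J, and only the first has the Nnt deletion. Jackson-derived animals can carry the intact gene, probably from the second. Writing "deficient" throughout could be wrong eighteen times, so I need a call for each mouse.

The count table won't provide it, because the deleted allele is still transcribed and the reference genome is itself C57BL/6J. I'll take retained exon 2 and deleted exon 9 from a full-length transcript, confirming that my exon 9 lies within the deletion. Then I'll search the raw reads with BBDuk for exact 31-base matches, counting each pair once.

Clear support for both exons means an intact allele. Plenty of exon 2 without exon 9 means homozygous deletion, and little of either means unknown. Before trusting a zero, I'll multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, halve it, and require comfortably more than five. Borderline calls and zygosity will go to PCR on the frozen lobes before I enter them.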